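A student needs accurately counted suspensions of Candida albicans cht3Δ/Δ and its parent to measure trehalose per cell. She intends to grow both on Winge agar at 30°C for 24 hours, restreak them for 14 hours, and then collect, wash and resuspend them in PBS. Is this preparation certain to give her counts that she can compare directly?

Particle counts arise when each separate object yields one colony or instrument event. Cells lacking Cht3 remain attached after division in YPD broth, at 30°C or 37°C, so counts fall short by a factor of about m, the mean number of cells per particle.

On Winge agar at 30°C the mutant shows no evident separation defect, probably because of the growth conditions taken together. Her preparation is the right first attempt, but it carries no guarantee: clusters might form on plates and come apart during harvesting, leaving a mild defect that is easily missed.

She should follow it unchanged, using 0.3% yeast extract, 0.2% glucose and 2% agar (w/v), without a broth subculture. Alongside, she should grow both strains in YPD broth at 30°C, wash all four samples identically, and score a few hundred particles of each blind. The broth-grown mutant should cluster; otherwise, the strain and scoring need checking.

If the plate-grown mutant matches its parent, she uses the suspensions. If its m remains higher, she multiplies each strain's count by its own m before calculating trehalose per cell.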